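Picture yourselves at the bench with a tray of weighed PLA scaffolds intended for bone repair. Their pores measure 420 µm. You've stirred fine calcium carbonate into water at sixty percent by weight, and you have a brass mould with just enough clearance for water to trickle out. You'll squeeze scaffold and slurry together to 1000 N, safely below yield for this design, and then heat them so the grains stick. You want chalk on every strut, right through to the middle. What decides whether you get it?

Above all, it's how fast the plunger moves. Suppose it travels six millimetres. At three millimetres a minute, the water has two minutes to leave. We think the slurry then turns to something like putty while it's still outside the scaffold. Each grain would fit through a pore, but the mass won't flow. Your screen says 1000 N, you see drips, and you get hardly any coating.

At 180 millimetres a minute, that journey takes two seconds, and the slurry arrives still runny. So choose displacement control, enter something between 100 and 200, and go directly to your force. Going faster still is unlikely to help. Practise on a spare, and if the machine runs past the load, tell it to stop sooner. Then heat the scaffold in its powder jacket, cool it, sonicate it and dry it.

I should say that the evidence here is slim, and the putty story is our best guess. You can test the effect yourselves: change only the speed, weigh what each scaffold gains, and slice them open.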